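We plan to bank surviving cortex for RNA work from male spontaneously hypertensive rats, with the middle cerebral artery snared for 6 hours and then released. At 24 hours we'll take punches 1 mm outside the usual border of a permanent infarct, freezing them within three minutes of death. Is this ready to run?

RNA decay is the obvious concern, but such quick freezing should take care of it.

I'd question using a never-restored supply to mark the furthest that damage can reach. Once restoration is too late to rescue anything, it may still do harm, and injury can then cross that boundary. Your punches could contain dead cortex, and you would report its transcripts as a survival response.

Permanent occlusion doesn't cap infarct size. In these rats, release at 2 or 4 hours roughly matches it, yet release at 6 hours can give about 1.5 times the volume, possibly because returning blood leaks through damaged vessels. Results vary between laboratories, so check before banking anything. Pilot permanent and 6-hour groups, watch for reflow, and map both at 24 hours after occlusion onset. Set your coordinates from the 6-hour maps, and stain a slice adjoining each punch to confirm that the site is alive.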